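When you write a strict rule from typical examples, its mistakes land on the real cases that aren't typical. Consider how fishing trips are counted. Software ends a trip when a boat reports a position inside a port. But some transmitters go quiet around the harbour, so those visits vanish and two trips become one. Recovering them takes a wider look at the track, backed by landing receipts.

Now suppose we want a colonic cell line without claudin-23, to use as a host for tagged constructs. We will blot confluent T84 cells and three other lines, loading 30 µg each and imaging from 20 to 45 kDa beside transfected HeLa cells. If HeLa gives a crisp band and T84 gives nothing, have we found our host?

Notice that we are inferring absence after looking only where a model example appears, so anything present elsewhere gets counted as nothing. Our imaging window is the port boundary. The HeLa protein is the boat that reports dutifully, and the native protein is the one that docks unrecorded.

No analogy can tell you where that protein goes. You have to know that claudin-23, about 32 kDa in transfected HeLa cells, runs near 130 kDa in T84, probably because it stays in an oligomer despite SDS. We would label an expressing line negative and misread every experiment built on it.

So a transfected control shows that your antibody recognises the protein, but leaves the endogenous position open. Separate and transfer everything from 15 to 250 kDa, and image the full lane. Your landing receipt is depletion: run two independent knockdowns beside a non-silencing control, at equal confluence. Do this for each line, since the high position is documented in only one. Any band that falls with both knockdowns disqualifies that host.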